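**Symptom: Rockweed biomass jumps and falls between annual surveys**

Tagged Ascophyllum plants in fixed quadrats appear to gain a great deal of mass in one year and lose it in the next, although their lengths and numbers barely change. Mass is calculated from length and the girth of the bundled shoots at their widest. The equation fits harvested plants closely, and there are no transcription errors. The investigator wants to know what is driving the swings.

**Likely cause:** Records like these can arise when mussels settle heavily in some years. Their byssus threads fasten shoots together, so the tape encloses shells as well as seaweed. Squaring the girth magnifies the error: a bundle one tenth too thick appears about one fifth too heavy. A calibration on cleaned plants cannot reveal this.

**Diagnosis:** Compare the peaks with fouling notes or photographs. The effect rests on field observation and its size is unmeasured, so check girth before and after cleaning fouled plants from outside the quadrats. Never untangle tagged plants, because the resulting breakage creates real losses.

**Remedy:** Move the tape to the base, which remains measurable when the canopy is matted.

1. Count each holdfast and its shoots as one individual, with length L measured to the farthest tip.
2. Tally individuals under 2 cm, and record only L for those of 2–10 cm.
3. On longer ones, also encircle all shoots 2–3 cm above the holdfast to obtain circumference c. Standardise tape position and pull, and log any mussels.
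4. Repeat these measurements on roughly 200 individuals beyond the quadrats, then harvest them for cleaned mass B.
5. Regress ln(B) on ln(L × c), also trying L × c² and length alone. Model the small class separately on ln(L). Check that slopes agree before combining sites.
6. Exponentiate the predictions and multiply by exp(MSE/2), using the regression's mean squared error. Add them up and divide by quadrat area.
7. Verify by remeasuring a subset and harvesting comparison quadrats nearby.

**What to expect:** Residual scatter on the log scale may roughly double, so small changes in single plants deserve less trust than quadrat totals. That is the price of a reading you can repeat every year. Maximum girth remains more precise for harvested, cleaned plants or reliably untangled stands.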